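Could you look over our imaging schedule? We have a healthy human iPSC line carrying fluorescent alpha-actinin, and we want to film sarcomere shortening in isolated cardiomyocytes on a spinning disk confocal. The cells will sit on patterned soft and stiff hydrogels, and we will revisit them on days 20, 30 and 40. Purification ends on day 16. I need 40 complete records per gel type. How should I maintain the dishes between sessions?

Your most important choice is what to feed after purification. Going back to glucose gives impressive cells at the first session, but isolated cardiomyocytes on gels then tend to lose strength and die earlier, particularly on stiff substrates. That would cost you the later movies, whichever microscope you use.

Leave them in glucose-free RPMI 1640 containing glutamine, B27 with insulin and 4 mM sodium DL-lactate. They need no recovery period in glucose. Seed around day 17, including 5 µM Y-27632 and 5% KnockOut Serum Replacement for the first 24 hours, then renew the lactate medium every other day through day 40.

You may still lose two thirds of the cells on soft gels, so mark about 120 there. Let a pilot set the larger number for stiff gels. Pace at 1 Hz, confirm that each cell follows, and report retention beside shortening.

Experience differs between laboratories, and the support comes from force measurements. Include glucose-fed dishes in your pilot and compare shortening and survival on both gel types through the last session.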